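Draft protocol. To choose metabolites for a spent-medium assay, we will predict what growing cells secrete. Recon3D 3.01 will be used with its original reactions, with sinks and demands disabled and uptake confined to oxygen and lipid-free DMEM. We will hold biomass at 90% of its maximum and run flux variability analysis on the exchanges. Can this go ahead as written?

Comments. The draft assumes that a network still grows once its auxiliary inputs are removed. If even one required precursor comes solely from those inputs, the maximum becomes zero, and a constraint set as a fraction of it is met without any error message.

That will happen here, so your secretion ranges would describe non-growing cells. The phospholipid placeholders Rtotal, Rtotal2 and Rtotal3 have no synthesis route, and depend on a triglyceride sink that you disable. Insert these steps before the analysis:

1. Add a reversible cytosolic reaction pooling one stearoyl-, one palmitoyl-, one oleoyl- and one octadecadienoyl-CoA into four Rtotal-CoA.
2. Let Rtotal-CoA convert reversibly to Rtotal2-CoA and Rtotal3-CoA.
3. Confirm with temporary demands that each donor is made, choosing an isomer other than linoleoyl-CoA.
4. Verify that nothing generates ATP or carbon when uptake is closed.
5. Restore the medium and confirm positive growth.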